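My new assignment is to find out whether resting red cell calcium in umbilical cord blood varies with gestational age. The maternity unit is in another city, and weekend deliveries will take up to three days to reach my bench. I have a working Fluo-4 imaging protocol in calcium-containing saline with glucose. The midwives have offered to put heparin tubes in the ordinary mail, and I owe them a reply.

I will ask instead for full citrate-phosphate-dextrose-adenine (CPDA) tubes, cooled straight away and sent at 4°C, never frozen. Days of warmth in heparin or EDTA starve cells and make them leak calcium, so weekend births could look falsely high. Protecting fuel and membranes seems to outweigh preserving plasma calcium, and citrate scarcely shifts fresh readings.

Experience elsewhere is mixed, and cord cells may behave differently. I will first divide readings at one, two and three days by the same sample's fresh reading, and ship only if the drift is minor beside the differences I am seeking.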